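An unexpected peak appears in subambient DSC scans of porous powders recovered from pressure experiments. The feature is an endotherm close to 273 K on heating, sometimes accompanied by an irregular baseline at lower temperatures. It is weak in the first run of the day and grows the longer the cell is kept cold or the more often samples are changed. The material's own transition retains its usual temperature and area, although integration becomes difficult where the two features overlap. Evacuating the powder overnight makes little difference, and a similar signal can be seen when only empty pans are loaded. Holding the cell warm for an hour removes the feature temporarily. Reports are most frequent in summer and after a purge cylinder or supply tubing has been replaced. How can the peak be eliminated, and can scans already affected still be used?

The peak is almost certainly ice melting in the DSC cell. Its presence with empty pans clears the powder, and its growth with cold time and sample changes points to moisture entering the instrument. The likely routes are room air during loading, a wet or leaking purge supply, and poor lid or cooler seals.

To separate them, dry the empty cell under purge at about 375 to 425 K for an hour or two, following the cooler's limits. Load empty pans warm, then compare scans after short and long cold holds without opening the lid. A growing peak implicates the purge or seals. If it appears only after opening, loading is responsible.

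For loading, change samples only with the cell at room temperature or slightly above, keep openings brief, and purge for 10 to 15 minutes before cooling. A nitrogen-flushed enclosure helps in humid weather.

For the supply, start with whatever was last replaced. Leak check the joints, use 99.999% gas through copper or stainless steel, since many plastics admit water, and fit a fresh molecular sieve trap near the instrument. Flush after each cylinder change, and try another cylinder if the trouble began with this one. About 50 mL/min of nitrogen is typical for the cell, and any separate shield purge must also be running. Leave a low flow on overnight. If frost persists with dry gas, inspect the lids and cooler gasket.

Existing scans are usable where the transition is well separated from the ice signal and has a clean baseline on both sides. Where they overlap, the transition temperature may still be reliable, but repeat any scan needed for enthalpy, or quote an uncertainty covering several plausible baselines. Blank subtraction won't remove the peak reliably because the amount of ice varies. Heat capacity measurements from affected runs should be repeated once an empty-pan scan stays flat after your longest usual cold hold.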